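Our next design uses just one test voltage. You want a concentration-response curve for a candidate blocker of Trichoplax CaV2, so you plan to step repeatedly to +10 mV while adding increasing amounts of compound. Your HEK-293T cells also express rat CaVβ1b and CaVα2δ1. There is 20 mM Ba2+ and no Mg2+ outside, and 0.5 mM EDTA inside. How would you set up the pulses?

With plain pulses, you would lose current without adding any compound. This channel's Ba2+ responses wane with repetition in these cells, although its Ca2+ responses hold, and even a minute's rest won't prevent it. The same waning that distorts voltage curves would pass for block here.

You stop it with 50 ms at -200 mV directly before each pulse. Your baseline will be flat, though smaller than an initial response without that step. So hold at -100 mV, pulse every 30 s, and include the prepulse from the first baseline sweep through the last concentration.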